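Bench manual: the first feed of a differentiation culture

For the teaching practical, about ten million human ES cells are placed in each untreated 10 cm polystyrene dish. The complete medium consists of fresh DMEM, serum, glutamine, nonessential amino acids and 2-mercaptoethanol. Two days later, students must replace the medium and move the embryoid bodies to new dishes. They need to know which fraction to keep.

1. Check the recipe. Cells attach separately to untreated plastic when seeded sparsely in fibroblast-conditioned medium with continuous Y-27632, which weakens junctions by inhibiting ROCK. This dense culture has neither inhibitor nor conditioning, so expect ordinary floating aggregates.

2. Transfer the suspension to a tube with a wide-bore pipette, which avoids breaking the embryoid bodies.

3. Let them settle, then remove the liquid above them, because it holds mostly debris and loose cells.

4. Resuspend the sediment gently in fresh medium and replate it, since this fraction contains the embryoid bodies.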